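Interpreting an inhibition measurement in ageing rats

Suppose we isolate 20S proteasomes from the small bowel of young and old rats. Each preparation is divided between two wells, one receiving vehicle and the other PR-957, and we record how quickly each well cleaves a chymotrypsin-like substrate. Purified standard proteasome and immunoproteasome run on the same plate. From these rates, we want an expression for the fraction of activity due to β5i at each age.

Define inhibition as I = 1 − treated rate/vehicle rate, and let f be the β5i share of untreated activity. If activities add, then

I_sample = (1 − f) × I_standard + f × J,

where J is the activity-weighted mean inhibition of all particles containing β5i. Rearranging gives

f = (I_sample − I_standard)/(J − I_standard).

It is tempting to equate J with the inhibition of immunoproteasome. But J also covers the double intermediate (β1i–β2–β5i) and the single intermediate (β1–β2–β5i), and the latter needs more PR-957 than the other two. At a minimal immunoproteasome dose, we therefore make the denominator too large and f too small.

When standard proteasome is spared and the other subtypes are blocked, the missing share is w × (1 − I_single), where w is the single intermediate's share of activity. If w were 0.4 and inhibition were half complete, we would wrongly assign 20 percentage points to β5.

Although J is unknown, it lies between I_single and I_immuno. Substituting I_immuno gives the lower estimate of f, and substituting I_single gives the upper one. The two converge when the single intermediate is fully blocked, which dictates the procedure.

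1. Obtain all four subtypes. Purify the single intermediate from standard-proteasome cells strongly overexpressing β5i, verifying complete β5 replacement by mass spectrometry.
2. Titrate references and samples from about 10 nM to 10 µM at equal enzyme concentration and pre-incubation time.
3. Select a dose where I_single approaches one and I_standard stays near zero. Failing that, maximize their difference.
4. Calculate both estimates. If you lack the single intermediate, use the highest dose that spares standard proteasome and report only a lower bound.
5. Immunodeplete β5i and see whether the resistant activity drops.

The ordering of sensitivities rests on limited evidence from engineered human cells, so confirm it with rat enzymes. Note also that f counts activity, and does not count particles.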